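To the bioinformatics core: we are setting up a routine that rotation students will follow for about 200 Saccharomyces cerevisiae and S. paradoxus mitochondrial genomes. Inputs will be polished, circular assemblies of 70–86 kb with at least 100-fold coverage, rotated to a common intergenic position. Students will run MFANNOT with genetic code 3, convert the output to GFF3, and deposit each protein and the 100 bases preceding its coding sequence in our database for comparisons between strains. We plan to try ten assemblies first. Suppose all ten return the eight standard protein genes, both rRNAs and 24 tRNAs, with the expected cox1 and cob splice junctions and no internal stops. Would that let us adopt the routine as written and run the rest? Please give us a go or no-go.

The proposed checks would establish a good deal. Code 3 is appropriate for both species, and correct splice junctions without internal stops would show that the hardest gene models are being assembled sensibly. Rotation to an intergenic position keeps genes from being split across the sequence ends. Polishing at 100-fold coverage makes widespread frameshifts unlikely, and the pilot would expose them. Intron content varies between strains, but that suggests occasional exceptions among 200 genomes and would not by itself condemn the routine.

The pilot annotations could nevertheless match a curated reference on every listed criterion and still differ in where each coding sequence begins. A gene extended or shortened in frame at its 5′ end keeps its name, its splice junctions and its freedom from internal stops. Yet both deposited products, the protein and the preceding 100 bases, depend on that coordinate.

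There is a specific reason for concern here. Code 3 reads ATA as methionine and permits it as an initiator, while the standard Saccharomyces mitochondrial genes conventionally begin at ATG. Their leaders are extremely rich in A and T, so an upstream, in-frame ATA can easily occur by chance. Frequent TAA stops would keep most extensions short, but that would also make them easy to overlook. Whether MFANNOT actually chooses such starts in these assemblies is unknown, and the pilot as scored would pass either way.

Running every strain through the same program would not necessarily cancel the error. A leader substitution or indel could create or remove a candidate start in only some strains. The database would then show a false protein length polymorphism and compare upstream windows taken from different positions.

The decision is no-go as written. Add a scripted comparison of each of the eight proteins' N termini and start codons with the curated S288C annotation, holding any displaced or non-ATG start for review before the upstream sequence is extracted. Apply it to the ten pilot assemblies, then run the rest with that step retained. Confidence is high that the present criteria leave starts unverified, although miscalling itself remains only a risk.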